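A bioinformatician would naturally assume that an accurately assembled transcript will score well when graded by the sequencing reads that support it. But the reads are shared out among candidates. A longer sequence containing the same stretch can take them all, leaving the accurate one with a bottom score.

A chemist coupling a thiourea to a secondary amine with iodine meets a comparable surprise. The base tetramethylpiperidine, added to help, is also a secondary amine and consumes the reactive intermediate, lowering the yield. A tertiary base avoids this diversion.

The mechanisms differ, but in both cases a sound participant performs badly because another draws on its supply.

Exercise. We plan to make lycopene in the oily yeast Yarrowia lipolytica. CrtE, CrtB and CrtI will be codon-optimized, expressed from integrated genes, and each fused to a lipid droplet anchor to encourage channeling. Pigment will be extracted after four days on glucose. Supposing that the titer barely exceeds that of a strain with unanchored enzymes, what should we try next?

Solution. Three fusions depend on one finite surface, and whatever area one occupies is denied to the others. That surface corresponds to the reads or the intermediate. A needlessly anchored enzyme corresponds to the longer sequence or the base, and could hide a substantial benefit from anchoring its partner. Unlike the base, it is essential, so we remove its anchor and keep the enzyme.

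In baker's yeast, co-anchoring can give far less product than the best lone fusion, probably through crowding. Findings differ among laboratories, and in Yarrowia this is only a suspicion. To test it, anchor CrtI alone, since its substrate, phytoene, is the most hydrophobic. Try inward and cytosol-facing anchors, confirming localization by microscopy. Next try CrtE alone, facing its soluble substrates in the cytosol. Combine only fusions that help, and accept a combination only if it outproduces the best single fusion grown alongside it.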